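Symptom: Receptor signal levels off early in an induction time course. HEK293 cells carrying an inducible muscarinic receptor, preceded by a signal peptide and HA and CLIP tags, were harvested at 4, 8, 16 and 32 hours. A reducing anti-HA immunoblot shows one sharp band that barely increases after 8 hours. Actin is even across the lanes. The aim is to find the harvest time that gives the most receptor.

Likely cause: The band may be immature receptor alone. Mature, N-glycosylated receptor can accumulate as the main form yet escape anti-HA, even on a denaturing gel.

Remedy: Blot the same lysates with CLIP-reactive anti-SNAP antiserum. Add a parental lane to exclude nonspecific bands, and a culture given about 6 µM tunicamycin for the whole induction. The slow band that tunicamycin replaces with a faster one is mature receptor. Compare times using background-subtracted (mature + immature) / actin. This failure is not established for every construct or HA clone, and comparing your two blots will show whether it applies.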